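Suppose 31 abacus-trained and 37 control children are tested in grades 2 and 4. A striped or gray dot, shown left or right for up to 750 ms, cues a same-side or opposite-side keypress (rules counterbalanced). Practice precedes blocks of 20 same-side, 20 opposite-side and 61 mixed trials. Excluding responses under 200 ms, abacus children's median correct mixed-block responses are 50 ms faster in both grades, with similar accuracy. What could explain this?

In the mixed block, a child must hold two rules in mind, select the one the dot calls for, and sometimes suppress the urge to press on the dot's side. Faster correct responses could mean that this is done more efficiently, or simply that the child answers more hastily.

Haste, however, costs errors. The cost can be hard to see when accuracy is near perfect, but mixed trials with a brief cue are demanding at these ages, and rushing should produce more wrong-rule and same-side presses. The groups have similar accuracy in both grades. Anticipations under 200 ms have also been removed, and a few lucky guesses would barely move a median. Trading accuracy for speed is therefore an unlikely source of the 50 ms gap.

The single-rule blocks can show how much of the advantage is specific to juggling rules, and crediting it to training depends on how the groups were formed. The best explanation of the result is that the abacus children really are more efficient at this task, choosing the right response sooner with no loss of accuracy.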